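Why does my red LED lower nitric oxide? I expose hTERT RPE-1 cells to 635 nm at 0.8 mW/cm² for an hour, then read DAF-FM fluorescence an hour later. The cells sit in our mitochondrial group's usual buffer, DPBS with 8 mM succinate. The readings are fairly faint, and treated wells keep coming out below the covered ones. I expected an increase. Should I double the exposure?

Leave the exposure alone and repeat with pyruvate. The respiratory substrate can set both whether this response appears and which way it goes. In retinal pigment epithelial cells, succinate can give a faint baseline that light lowers by about a fifth. Pyruvate should give a much brighter baseline and an increase of around 15%. Simply leaving out succinate will probably give no response, so your decrease may be real but specific to your buffer.

Here is how to find out.

1. Prepare DPBS three ways: with 8 mM sodium pyruvate, with your succinate, and without substrate. Include 5 µM DAF-FM diacetate in each.

2. Put all three on one plate, shield some wells of each with foil, and deliver your present 2.88 J/cm² at 37°C.

3. Include nitric oxide scavenger wells and illuminated dye-only wells to test what the fluorescence represents.

4. Measure as soon as the lamp goes off, then over several hours. The pyruvate response can sag in the first 15 minutes and recover near 90, so your single reading could mislead. Estimate production from slopes, as the fluorescent product builds up.

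5. Work out 100 × (treated − shielded)/shielded within each buffer at each time. Show the raw counts too, since your faint baseline makes small differences look large.

6. Choose your working buffer, normally pyruvate, and plan replication and predicted direction from its results. Only then try several exposure durations at constant irradiance, because changing intensity changes the yield per joule. With pyruvate, expect little gain beyond about 3 J/cm².

One possible explanation is that pyruvate supplies NADH to complex I while succinate feeds complex II. That remains unproven, as pyruvate also removes peroxide and succinate gets into intact cells poorly.

Support for this pattern is limited to a single line, wavelength and probe, so trust your own plate. Test glucose or arginine before substituting either, and avoid extrapolating to full medium or the retina.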